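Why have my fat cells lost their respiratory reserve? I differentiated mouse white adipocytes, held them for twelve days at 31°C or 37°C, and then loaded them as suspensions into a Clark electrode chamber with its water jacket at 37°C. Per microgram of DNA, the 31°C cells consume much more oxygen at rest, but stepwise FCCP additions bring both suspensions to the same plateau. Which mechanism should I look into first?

Reporting lost reserve could blame adaptation for something your water jacket did. Cool-adapted adipocytes respire roughly 2.5 times faster at baseline whether measured warm or cool, but their higher FCCP maximum, visible at 31°C, can vanish at 37°C. An electrode chamber warms cells just as a plate analyzer does.

Run fresh suspensions of both cultures at both temperatures, recalibrating the electrode and titrating FCCP each time. Subtract the rotenone/antimycin-resistant rate, then compare cultures within each temperature. Until then, report the basal rise and leave capacity and reserve undecided.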